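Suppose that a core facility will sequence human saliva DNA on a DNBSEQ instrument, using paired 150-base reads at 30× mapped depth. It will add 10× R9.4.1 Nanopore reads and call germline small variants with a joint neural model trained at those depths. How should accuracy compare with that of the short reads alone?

This design supplements a nearly sufficient measurement with a shallow, unreliable one. In such pairings, the supplement can help only in the few places where the first fails, but can interfere everywhere. The long reads may rescue some poorly mappable sites while introducing competing alleles at many short repeats. The facility could therefore deliver a worse callset as an upgrade.

Expect a possible loss, chiefly in indels. With 30× Illumina, adding 10× R9.4.1 can approximately triple overall error, and training on those depths does not prevent it. An overall gain takes about 30× Nanopore. Findings vary among laboratories, and the extension to DNBSEQ needs testing.

Sequence a truth sample withheld from training at the planned depths. For SNPs and indels separately, calculate (1 − joint F1)/(1 − short-read F1), and deliver short-read calls unless the ratio is below one.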